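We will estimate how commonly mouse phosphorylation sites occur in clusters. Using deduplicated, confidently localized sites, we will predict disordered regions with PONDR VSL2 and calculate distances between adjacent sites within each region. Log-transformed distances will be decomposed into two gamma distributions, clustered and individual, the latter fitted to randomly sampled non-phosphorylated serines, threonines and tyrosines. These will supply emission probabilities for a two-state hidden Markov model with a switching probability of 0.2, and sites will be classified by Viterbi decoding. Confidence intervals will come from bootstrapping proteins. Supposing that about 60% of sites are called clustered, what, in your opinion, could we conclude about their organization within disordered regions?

The evidence for clustering comes from the comparison with non-phosphorylated serines, threonines and tyrosines. Disordered regions are rich in potential acceptors, so close neighbours alone would mean little, whereas an excess of short gaps over a background sampled at comparable density is informative. Deduplication and confident localization keep one ambiguous site from being counted as several, and bootstrapping proteins respects the dependence among their sites.

Could the chosen switching probability be producing the 60%? It is symmetric, so it favours neither state, and it supplies only fourfold odds for staying over switching at each step. That smooths the calls, so an ambiguous gap tends to follow its neighbours, while a run of gaps each favouring one state severalfold soon outweighs the penalty. Changing it would mainly move cluster edges and isolated pairs, and with them the exact percentage, a variation that the bootstrap does not include. However, the short-distance component is fitted before the hidden Markov model is applied, so the switching probability cannot create it. It therefore bears on the precision of the figure much more than on whether clusters are common.

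I would conclude that clustering is a common arrangement in mouse disordered regions. Roughly three in five detected sites fall, by this model's definition, in closely spaced groups, while a substantial minority are spaced like background acceptor residues and behave as individual sites.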